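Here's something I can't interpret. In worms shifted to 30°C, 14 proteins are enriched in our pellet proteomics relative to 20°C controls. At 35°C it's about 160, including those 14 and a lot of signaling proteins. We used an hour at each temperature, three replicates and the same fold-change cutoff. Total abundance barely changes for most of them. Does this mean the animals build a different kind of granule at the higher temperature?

Not on this evidence. My best bet is that you are seeing more of the same response, with the 14 most heat-sensitive proteins becoming insoluble first and many others following at 35°C. Stable total abundance supports redistribution, but a pellet cannot distinguish granules from misfolded aggregates, which are also likely after an hour at 35°C.

Start by plotting each protein's log fold change at 30°C against that at 35°C, without a cutoff. If the extra proteins already drift upward at 30°C, your threshold is exaggerating a graded response. A group that stays flat and then jumps is more interesting, although it could simply unfold at a higher temperature. Check that normalization hasn't erased an overall increase in pellet mass, and test the signaling enrichment against your detected proteins rather than the whole genome.

If your lysis was native, some newcomers might also enter granules at 30°C but wash out, even while the 14 still pellet. To check, crosslink half of each sample before lysis and compare with fixed 20°C controls, confirming that a cytosolic enzyme stays soluble. The yeast recipe (1% formaldehyde, one hour on ice, then 0.1 M glycine) is only a starting point for worms.

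Next, compare both temperatures after one and three hours of recovery at 20°C, keeping total, supernatant and pellet fractions. A prompt return to solubility favors regulated condensation, while persistence suggests damage.

The direct test is to image one of the 14 together with two or three newcomers at both temperatures, ideally endogenously tagged, using PAB-1 or GTBP-1 to mark stress granules. Shared foci suggest recruitment to existing granules, while separate foci in the same cell support a different structure. Fix immediately, since time under a coverslip can itself induce granules.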